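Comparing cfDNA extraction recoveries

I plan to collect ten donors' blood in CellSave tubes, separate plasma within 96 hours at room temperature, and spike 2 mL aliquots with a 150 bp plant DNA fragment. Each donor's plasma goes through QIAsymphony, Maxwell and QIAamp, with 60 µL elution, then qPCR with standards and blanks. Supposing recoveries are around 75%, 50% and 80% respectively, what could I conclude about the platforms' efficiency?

CellSave plasma carries some of the tube's preservative into the extraction, so it is natural to wonder whether that hampers the two magnetic-bead methods relative to the QIAamp column. To explain your ranking, it would have to survive dilution and interfere selectively with one binding chemistry.

That seems unlikely. The additive is only a few percent of the blood volume, is diluted further in the extraction reagents, and is washed away before elution. Your spike goes in after plasma separation, so it misses the days of storage with preservative. All three methods receive the same donor's plasma, and bead-based QIAsymphony comes within five percentage points of the column, which argues against a general problem with beads. Any remaining sensitivity peculiar to one kit would be part of its real performance on the samples you are using.

You could therefore conclude that QIAsymphony and QIAamp recover cfDNA-sized fragments from CellSave plasma with similar efficiency, while Maxwell recovers about a third less. The 150 bp spike is close to the main cfDNA fragment size, and its plant sequence keeps donor DNA levels or leukocyte lysis from inflating the count.

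Report the paired differences across your ten donors with confidence intervals, and avoid ranking 80% above 75% unless that gap is consistent, since it is within ordinary qPCR variation. QIAsymphony would be the better automated choice for yield, giving about 1.5 times Maxwell's recovery.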